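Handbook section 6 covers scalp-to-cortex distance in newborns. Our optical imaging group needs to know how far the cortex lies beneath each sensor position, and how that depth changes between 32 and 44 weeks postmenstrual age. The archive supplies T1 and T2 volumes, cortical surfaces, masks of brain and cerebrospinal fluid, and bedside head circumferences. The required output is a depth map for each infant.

Most people would begin by running FSL Betsurf on both contrasts and measuring inward from its scalp. In newborns, however, including T2 can almost double the average scalp error and raise the 95th percentile two- to threefold, throughout this age range. Any misplaced patch passes directly into the depths beneath it.

1. Remove scans with cropped scalp or outlines distorted by movement or swelling, because they give false depths. Cropping alone may cost half of a brain-focused archive.
2. Threshold the T1 alone at the value maximising w0 × w1 × (m0 − m1)². Here w0 and w1 are the voxel fractions below and above it, and m0 and m1 are their mean intensities. Expect average accuracy like that of T1-only Betsurf, with much smaller extreme errors.
3. Fill the mask in all three planes so that internal cavities cannot count as skin, then take its one-voxel boundary. Subtract brain and fluid from the filled head if a combined skull and scalp layer is needed.
4. Run Betsurf on T1 only as a comparator, and hand-trace about three infants at each of four ages. Have colleagues repeat two to establish the error floor. Support for this procedure is limited, and tracing on T1 may favour T1 methods.
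5. Compute nearest-boundary distances from manual to automatic surfaces and back. Plot each infant's mean, 95th percentile and maximum against age, since a mean below one voxel can conceal a centimetre error under a sensor.
6. Where means are close, adopt the method with the smallest tails. Admit T2 only if it demonstrably improves our surfaces.
7. Compare model and bedside circumferences, checking offset as well as correlation, because a uniformly enlarged head biases every depth.
8. Measure from each sensor position on the accepted scalp to the nearest cortex, and plot depth against age.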